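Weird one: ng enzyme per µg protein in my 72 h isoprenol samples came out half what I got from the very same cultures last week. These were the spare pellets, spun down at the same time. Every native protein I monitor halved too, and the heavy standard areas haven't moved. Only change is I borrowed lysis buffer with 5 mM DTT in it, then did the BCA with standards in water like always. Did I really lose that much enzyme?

Almost certainly not. DTT reduces copper in the BCA assay just as protein does, and standards in water don't correct for that. You probably overestimated protein about twofold and digested half as much as intended, which explains why the native proteins halved too while the heavy standards held steady.

To confirm, run the borrowed buffer alone against water, at the dilution you used for your samples. It should turn purple. Then remeasure the lysates in one of these ways:

- Bradford is easiest and tolerates 5 mM DTT, provided the buffer is low in detergent. Include one of last week's lysates if you can, since Bradford and BCA give different absolute values.
- A reducing-agent-compatible BCA is better if there's substantial detergent.
- Acetone precipitation lets you keep your usual kit. Add four volumes of cold acetone, leave for an hour at minus 20 °C, spin, wash and redissolve in DTT-free buffer.

Make the standards in matching buffer whichever you choose. Simply subtracting a DTT blank is unreliable with that much background.

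You may not need to rerun the mass spec. Normalize your enzyme to the median of the native proteins in each run, and if those ratios agree, its abundance hasn't changed. For ng per µg, recalculate using the corrected protein input.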